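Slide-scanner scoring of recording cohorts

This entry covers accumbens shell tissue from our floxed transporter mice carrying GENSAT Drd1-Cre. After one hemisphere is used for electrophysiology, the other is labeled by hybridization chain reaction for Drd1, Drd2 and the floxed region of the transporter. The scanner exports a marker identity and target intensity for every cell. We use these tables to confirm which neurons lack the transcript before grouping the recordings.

1. Stain and scan Cre-negative tissue in every batch, because this driver can deplete the transcript in most D2 neurons too.
2. Include germline-null tissue, because permissive scoring can call roughly a fifth of null cells positive.
3. Set thresholds on those references and score blind to limit bias.
4. Calculate each population's retention from positive fractions as (conditional − null) / (Cre-negative − null), which removes background.
5. Call D2 cells spared only if retention approaches 100%. Evidence across alleles is thin, so check every new cross.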